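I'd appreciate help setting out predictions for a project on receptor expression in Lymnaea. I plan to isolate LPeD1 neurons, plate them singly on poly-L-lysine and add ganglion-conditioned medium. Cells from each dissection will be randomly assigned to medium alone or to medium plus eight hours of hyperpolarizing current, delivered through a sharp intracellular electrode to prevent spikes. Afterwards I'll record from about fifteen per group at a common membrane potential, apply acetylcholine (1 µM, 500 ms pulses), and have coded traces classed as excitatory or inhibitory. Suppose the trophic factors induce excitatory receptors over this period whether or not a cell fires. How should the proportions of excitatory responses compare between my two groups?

Both groups receive the same trophic factors for the same time, so, if firing is irrelevant, any difference must come from another effect of the manipulation. Testing at a common membrane potential removes the most obvious one, a difference in holding voltage.

Injury from eight hours of impalement could reduce receptor expression. However, LPeD1 is a large, robust neuron well suited to prolonged sharp-electrode recording. To produce a convincing difference with fifteen cells per group, injury would have to reverse the response in roughly a third or more of the cells while leaving them apparently healthy. That is unlikely, since serious damage usually shows in resting potential, input resistance and spike amplitude. A brisk inhibitory response would itself argue against general deterioration, and impaled cells given no current would provide a direct check.

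The electrode filling also deserves attention. Hyperpolarizing current through potassium chloride would load the cell with chloride, potentially making inhibitory acetylcholine responses depolarizing. This could be substantial over eight hours, but it is avoided by the potassium sulfate filling customary for these neurons, using only enough current to prevent spikes.

The prediction is therefore similar proportions of excitatory responses in the two groups, with most cells excitatory if induction is efficient. A gap of two or three cells would be ordinary sampling variation. A marked shift toward inhibition in healthy hyperpolarized cells would contradict the supposition and point to a requirement for firing or associated voltage-dependent signalling.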